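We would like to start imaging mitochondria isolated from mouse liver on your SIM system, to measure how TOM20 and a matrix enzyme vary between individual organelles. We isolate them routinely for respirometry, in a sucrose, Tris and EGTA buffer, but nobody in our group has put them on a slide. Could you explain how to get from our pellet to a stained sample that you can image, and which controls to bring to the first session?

I'd attach fresh mitochondria to coverslips before fixing, since fixed pellets clump.

1. Coat clean #1.5H coverslips with 0.01% poly-L-lysine for 30 minutes, rinse and dry.
2. Gently resuspend in cold, BSA-free isolation buffer with HEPES replacing Tris, which consumes fixative. Try 5, 20 and 50 µg protein/mL.
3. Add 500 µL per coverslip in a 24-well plate. Spin at 2,000 g for 15 minutes at 4°C.
4. Fix in 4% formaldehyde in that buffer for 15 minutes at room temperature, then quench with 100 mM glycine in PBS.
5. Permeabilize with 0.1% Triton X-100 for 5 minutes and block in 3% BSA for 30.
6. Apply primaries from different species overnight at 4°C, then Alexa 488 and 568 secondaries at 1:500 for an hour, washing three times after each.
7. Mount in ProLong Glass and cure for 48 to 60 hours.

Bring single stains, a no-primary control, unstained mitochondria (liver autofluoresces) and a coverslip without Triton, where matrix staining flags damaged organelles. TOM20 labeled in both colors checks alignment and shows how much variation is technical.

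Expect TOM20 rims around matrix signal in larger mitochondria. Check on a widefield beforehand for well-separated particles, and try 0.3% Triton if matrix staining is weak.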